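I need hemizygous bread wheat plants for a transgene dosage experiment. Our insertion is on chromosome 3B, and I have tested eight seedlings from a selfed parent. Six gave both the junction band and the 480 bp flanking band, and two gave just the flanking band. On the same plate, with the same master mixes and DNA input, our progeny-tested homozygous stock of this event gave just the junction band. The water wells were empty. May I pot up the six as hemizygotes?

Go ahead and pot them up. The concern in wheat is that flanking primers can fall back on a homeolog when both copies of their real target are interrupted, so that a homozygote shows two bands. With an assay checked only on wild-type DNA, you would sequence the flanking product from the seedlings themselves. On-target reads with a persistent lack of homozygotes would then cast doubt on the insertion.

Your homozygous stock has already answered this. It contains the 3A and 3D copies, lacks an intact 3B site, and produced no flanking band under identical conditions. Its junction band shows that the DNA was amplifiable. The seedlings' flanking bands can therefore be read as intact 3B alleles without sequencing.

Finding no homozygote among six carriers is unremarkable, since it happens with probability (2/3)^6, or about 9%, and your stock shows that homozygotes are viable.

Record the six as hemizygous, keep the other two as null siblings, and continue to put the homozygous stock on every plate.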